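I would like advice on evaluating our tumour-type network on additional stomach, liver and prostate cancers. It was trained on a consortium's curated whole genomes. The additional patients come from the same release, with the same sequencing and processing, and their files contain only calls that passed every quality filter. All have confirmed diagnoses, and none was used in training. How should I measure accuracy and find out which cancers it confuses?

Run an ordinary held-out evaluation on the files as they are.

A classifier trained on curated mutations can collapse when its input includes calls that failed quality filters. In that situation it pays to search for one dominant artefact, because a single class can cause most of the loss. Your files contain only passing calls, processed just as the training data were. There are no failed calls to remove and no gap between unfiltered and filtered input to explain.

1. Fix the network's weights and any confidence threshold before looking at predictions. Tuning on these patients would make the result optimistic.
2. Use one tumour per patient, so that related samples do not count as independent tests.
3. Map the diagnoses to the network's label names, and decide beforehand how to handle any subtype it was never taught.
4. Build the features with the training code, keeping the same reference genome, mutation categories and scaling.
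5. Predict each tumour's type, allowing the network to choose among all its classes. Restricting it to your three cancers would hide some mistakes.
6. Calculate accuracy as correct predictions divided by tumours tested, and give a 95% Wilson interval.
7. Tabulate true against predicted types. For each of your cancers, report the fraction correctly identified and the number tested, since a common type can mask poor performance on a rarer one.
8. Read the off-diagonal cells to see which types are confused. Check whether those tumours have few mutations or belong to subtypes that were scarce in training.

If accuracy is disappointing, examine mutation burden, the mix of patients and any artefacts that survive the filters. Report the overall accuracy, the results by cancer and the confusion table from the supplied calls.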